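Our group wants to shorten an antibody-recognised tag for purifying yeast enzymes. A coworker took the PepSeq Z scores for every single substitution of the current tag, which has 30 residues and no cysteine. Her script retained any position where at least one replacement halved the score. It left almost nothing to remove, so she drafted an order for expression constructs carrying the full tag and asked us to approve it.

Hold the order, because her script can retain dispensable residues. Introducing one cysteine generally costs enrichment anywhere in the peptide, whatever advantage dimers might seem to offer. Other flanking changes can swing scores widely either way, without a consistent amino acid trend. She should check the cysteine loss, which is documented for few antibodies, using the median ratio of flanking cysteine Z to parent Z. She should then keep the stretch spanning positions where most substitutions abolish binding, confirm its boundaries by trimming, and test the shortened tag on an enzyme.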